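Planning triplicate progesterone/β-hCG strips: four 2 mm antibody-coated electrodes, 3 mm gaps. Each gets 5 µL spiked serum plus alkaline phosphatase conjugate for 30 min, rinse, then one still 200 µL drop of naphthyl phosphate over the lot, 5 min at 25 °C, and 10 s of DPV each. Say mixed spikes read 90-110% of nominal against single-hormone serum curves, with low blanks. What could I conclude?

I'll start with the hormone in its 5 µL drop. That makes a bead roughly 3 mm across on electrodes 5 mm apart centre to centre, so the binding reactions should stay separate. Some progesterone remains on serum proteins, and some of each hormone escapes capture, but standards in the same serum suffer the same losses. The rinse removes free conjugate, and the low blanks suggest little sticks where it shouldn't.

The bound enzyme then makes naphthol, which is free to wander through the shared drop. Could it reach a neighbour? With a diffusion coefficient of roughly 7 × 10⁻⁶ cm²/s and about 340 seconds until the last scan ends, I get a typical displacement of about 0.7 mm. The gap is over four times that, so the neighbour should see well under 0.1% of the source concentration. Diffusion would need tens of minutes to matter. Flow could carry product faster, but the drop is still, and the initial pour happens before much product exists. Most naphthol stays near its source or spreads upwards unmeasured.

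Finally, each scan oxidises the naphthol close to that electrode. The last electrode develops for 30 seconds longer than the first, which could add roughly 5 to 10% to its signal. That cancels if I keep the same positions and reading order for standards and samples, and the recoveries suggest no large residual bias.

I could conclude that the strip measures both hormones together in this spiked serum, to within about 10% at the tested levels, with no appreciable cross-talk or mutual interference. Single-hormone curves make that a meaningful comparison, especially if the mixtures include high-low pairings. The shared drop is fine with this spacing and timing, while performance on patient samples would need its own comparison with a reference assay.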